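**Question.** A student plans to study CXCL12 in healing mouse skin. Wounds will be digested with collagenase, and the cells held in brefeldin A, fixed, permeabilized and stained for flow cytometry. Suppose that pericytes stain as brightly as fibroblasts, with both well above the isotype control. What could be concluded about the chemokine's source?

**Model answer.** The design treats everything recovered with a cell as its own. Anything attached externally then exaggerates its contents. Likewise, beads that specifically capture one bacterial species also collect others adhering to it, probably through surface proteins.

Here pericytes might carry CXCL12 released by neighbours and be wrongly named as producers. This is a suspicion in skin, although in mouse melanoma the CXCL12 on CD34-low fibroblasts is mainly superficial.

One can conclude only that both populations stain positive. Permeabilized staining includes surface-bound chemokine, which persists through brefeldin A and goes unreported by an isotype. The student should stain a parallel aliquot intact and cold, with matched antibody and settings, and subtract surface from total after background correction. Production can be assigned where this approximate internal signal agrees with transcript measurements in the same population.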